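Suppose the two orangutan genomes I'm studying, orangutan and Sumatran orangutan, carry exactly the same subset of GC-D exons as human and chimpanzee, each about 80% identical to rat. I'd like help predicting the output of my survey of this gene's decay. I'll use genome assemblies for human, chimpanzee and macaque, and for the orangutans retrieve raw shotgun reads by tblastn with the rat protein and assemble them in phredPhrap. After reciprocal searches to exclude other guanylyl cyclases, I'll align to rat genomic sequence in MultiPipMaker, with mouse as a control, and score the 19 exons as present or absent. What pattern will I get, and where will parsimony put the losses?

Let's draw 19 columns and a row for each genome. By our premise, the four ape rows are truly identical, so we need to ask whether the method could make them differ.

Could a surviving exon be too decayed to find? At about 80% identity to rat, exons of ordinary length should be readily detected by both tblastn and nucleotide alignment. Stops and frameshifts may split a protein hit, but usually leave enough to retrieve the read. Reciprocal searches deal with other cyclases, and mouse checks the alignment.

Could sequencing gaps look like deletions? With random coverage c, the chance of missing a position is roughly e to the power of minus c. That is about 0.25% at sixfold coverage, so even ten surviving exons would usually all be recovered. At twofold it is about 14%, and an extra blank becomes likely. We should therefore check each read set's depth, and score unsupported orangutan absences as unknown if it is shallow. But gaps would mostly produce scattered blanks in one orangutan. To invent an ancestral ape loss, they would have to hide the same exon in both read sets and both assemblies. That is very unlikely, and our premise already makes the shared absences real.

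With ordinary genome-project coverage, we should get the same present and absent exons in human, chimpanzee and both orangutans. Parsimony will place each shared loss once, before the orangutan lineage split from the human and chimpanzee lineage, with no further losses among these apes. Macaque, whose pattern we haven't specified, refines the placement. Exons it retains were lost on the ape branch after separation from Old World monkeys, while exons it also lacks map to before that split. Those placements date exon loss, and the gene may have been inactivated earlier.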